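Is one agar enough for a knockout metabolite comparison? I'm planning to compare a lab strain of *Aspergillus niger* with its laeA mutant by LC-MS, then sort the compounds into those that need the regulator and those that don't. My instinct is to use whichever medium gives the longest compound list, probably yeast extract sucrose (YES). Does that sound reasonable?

Best answer: Your “doesn't need it” column would be unreliable. YES can hide losses in laboratory *A. niger* laeA mutants that are plain on Czapek yeast autolysate (CYA) agar. Getting many compounds and detecting a mutation's effects are separate properties of a medium.

If your strain descends from N402, where this is known, start with CYA. Where possible, add YES for the few compounds the parent makes only there, plus liquid nitrate minimal medium, which reveals a large gain in one compound but misses atromentin and JBIR86. For another lineage, use two contrasting media without assuming which will expose a loss. It takes only a few more plates and injections.

Run both strains in triplicate and work out mutant-to-parent peak ratios for each medium. Masking undermines only negative results, so a clear, replicated loss confirmed by complementation stands for that medium even if the peak persists elsewhere.

Give your table one column per medium. Reserve “independent” for compounds unchanged on at least two contrasting media where the parent makes them, and restrict the claim to those.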